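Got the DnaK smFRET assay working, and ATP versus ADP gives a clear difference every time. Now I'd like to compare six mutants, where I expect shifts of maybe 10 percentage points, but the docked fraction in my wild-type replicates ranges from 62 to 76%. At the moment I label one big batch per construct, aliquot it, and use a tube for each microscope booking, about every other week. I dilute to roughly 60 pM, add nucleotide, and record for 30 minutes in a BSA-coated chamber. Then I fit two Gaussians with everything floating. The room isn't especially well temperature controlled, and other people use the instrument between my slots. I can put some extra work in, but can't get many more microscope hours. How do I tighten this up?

The biggest gain will come from measuring wild type in every booking and expressing each mutant as a difference from that day's wild type. With a few thousand bursts, counting error is only about one percentage point, so your spread probably comes from fitting and session conditions.

First, refit your existing replicates globally, sharing peak centers and widths and letting only the amplitudes vary. Overlapping Gaussians readily trade width for area, so this alone may remove much of the scatter. Use consistent burst selection, and cross-check with a fixed FRET threshold. Apply the same shapes to the mutants, checking the residuals in case a peak really moves.

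Next, split each old recording into thirds. A drifting docked fraction suggests warming, sticking or a nucleotide problem. ATP depletion by 60 pM DnaK is negligible, but ADP in an aging stock matters, so use single-use, neutralized ATP aliquots at 1 mM, with one batch of buffer containing about 100 mM KCl and 5 mM MgCl2. Keep the incubation time fixed. I'd also replace BSA with PEG passivation or 0.01% Tween 20, since DnaK can bind denatured BSA as a substrate, which promotes undocking.

Docking is temperature sensitive, so log the temperature at the sample and, if possible, hold it at about 25 °C with a stage or objective heater. Begin each booking with five minutes on a DNA standard to catch alignment changes and update your correction factors.

To make room, cut recordings to 10 or 15 minutes, provided you still get about 2,000 accepted bursts. Run wild type first and last, with the mutants in random order between them, and aim for three or four sessions per mutant. If they don't all fit, run three per booking.

If scatter persists and your aliquots are frozen, compare two or three thawed wild-type tubes with freshly labeled, never-frozen protein in one booking, using the nucleotide that gives the lower FRET. Thawing can leave a labeled protein with spurious high FRET in some tubes, which pairing wouldn't cancel, though DnaK may be unaffected. Keep freezing if they match, and otherwise label small batches shortly before each booking.

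Once the paired differences repeat within about three points, a ten-point shift should be clear. Confirm any hits with an independently labeled prep, because aliquots of one batch can't distinguish a mutation's effect from a bad preparation.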